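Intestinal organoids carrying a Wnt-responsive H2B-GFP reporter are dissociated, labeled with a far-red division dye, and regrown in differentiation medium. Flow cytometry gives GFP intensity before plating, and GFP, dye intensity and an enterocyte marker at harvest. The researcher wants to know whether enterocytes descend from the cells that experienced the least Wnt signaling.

Let a founder have background-subtracted fluorescence F0. Equal partitioning over n divisions leaves F0/2^n. If a fraction s escapes other removal, and new synthesis contributes P, then

F = s × F0/2^n + P.

Multiplying F by 2^n reliably recovers F0 only when s is one and P is zero. Even then, F0 must faithfully reflect signaling. A dim enterocyte might therefore reflect weak signaling, extra protein loss or a misleadingly dim ancestor.

Each unknown suggests a check. First fix n by gating one dye peak, and compare GFP-low fractions across enterocyte marker bins. A rise shows that division count is insufficient. Next fix F0 by culturing bright and dim founders separately, splitting bimodal populations at the valley. Calculate R = F × 2^n/F0 wherever predicted fluorescence exceeds background. Values below one suggest extra loss, and values above one suggest synthesis. Finally, check both founder fractions for an endogenous target such as Axin2.

The concern comes from correlative evidence in B cells of one Notch reporter line. These checks test whether it applies to organoids.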